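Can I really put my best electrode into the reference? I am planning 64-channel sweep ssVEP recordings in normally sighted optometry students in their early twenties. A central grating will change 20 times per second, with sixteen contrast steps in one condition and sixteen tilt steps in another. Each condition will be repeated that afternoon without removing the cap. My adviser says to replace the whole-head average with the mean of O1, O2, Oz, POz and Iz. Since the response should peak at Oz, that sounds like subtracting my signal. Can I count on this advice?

Yes. For this population and stimulus, that reference raises z-scores and makes both contrast and orientation thresholds more repeatable within a session than the whole-head average does.

You do subtract some signal, but detection depends on how far the response stands above the noise. The likely explanation for the gain is that the noise shrinks by a larger proportion.

As for including Oz, write out the subtraction. If M is the mean of the other four electrodes, the new trace is Oz − (Oz + 4M)/5 = 0.8 × (Oz − M). Compared with leaving Oz out, you have multiplied the response, the noise mean and the noise standard deviation by the same 0.8. The z-score is unchanged.

Start by repairing bad channels, so that a faulty one cannot contaminate the reference. Subtract the five-channel mean from all channels. Do not then average those five into an occipital waveform, because you would get a flat line.

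Next, average the one-second epochs for each step in the time domain and compute the amplitude spectrum. Your noise bins are 13 through 18 Hz and 22 through 27 Hz. The score is z = (20 Hz amplitude − mean of those bins)/their standard deviation.

For each student and condition, pick the electrode with the best mean z over the eight most visible steps. Work toward the weakest stimulus, and put the threshold at the last nonsignificant step where at least three of the previous four exceed 2.33.

Your repeats will still differ somewhat, more so for tilt, and that is no reason to switch back. Follow your adviser and use all five electrodes from the first student onward.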